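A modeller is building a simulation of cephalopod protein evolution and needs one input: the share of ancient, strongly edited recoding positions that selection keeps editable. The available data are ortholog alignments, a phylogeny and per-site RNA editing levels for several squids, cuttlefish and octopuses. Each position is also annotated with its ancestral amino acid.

The annotation cannot supply that share. A formerly tolerated G is expected under both compensation and adaptation, so start from how all the sites arise.

Suppose each simply prefers A or G. Substitution to G erases editing, so identify ancestral sites without the tested descendant. Let N and S count recoding and synonymous sites edited above 10%, and Nw and Sw those below 5%.

If weak sites prefer A, then Nw/Sw measures how much unwanted recoding survives per synonymous site. Assuming stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong sites prefer A. At least NG = N − NA therefore prefer G.

The first class should become G at the background nonsynonymous rate, RN, and the second at least at the synonymous rate, RS. The minimum expected count is thus NA × RN + NG × RS.

Simulate this with sampling error. If observations fall significantly short, remove a never-substituting share of N until the median matches. That share is the model input. Labs' findings conflict, so recalculate it across species sets and ancestral editing rules.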